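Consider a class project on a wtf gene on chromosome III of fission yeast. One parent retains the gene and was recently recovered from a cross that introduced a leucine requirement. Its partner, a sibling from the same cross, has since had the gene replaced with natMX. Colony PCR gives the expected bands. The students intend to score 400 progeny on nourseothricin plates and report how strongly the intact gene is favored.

The students should first sequence the gene's closest relatives in both parents. Even siblings can differ at these loci, because gene conversion can paste driver sequence into a paralog and make it a matching antidote. Spores that inherit it survive without the driver. By calculation, a driver that kills every unprotected spore falls from 100% transmission to about two thirds with an unlinked, fully effective suppressor in one parent, and to half with it in both. Scoring more colonies cannot remove this bias.

Choose candidates by protein similarity to the poison, favoring antidote-only genes and including imperfect matches. Amplify them and the target locus with primers in unique flanking DNA, and read each whole gene by Sanger sequencing, since bands conceal substitutions. Compare each allele with the reference, the other parent and the driver, attending to the last exon, repeat number and C terminus.

Similarity only identifies suspects. Delete any suspect in both parents, or choose verified stocks, and compare crosses with and without it. Report drive strength from the cross that lacks it.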